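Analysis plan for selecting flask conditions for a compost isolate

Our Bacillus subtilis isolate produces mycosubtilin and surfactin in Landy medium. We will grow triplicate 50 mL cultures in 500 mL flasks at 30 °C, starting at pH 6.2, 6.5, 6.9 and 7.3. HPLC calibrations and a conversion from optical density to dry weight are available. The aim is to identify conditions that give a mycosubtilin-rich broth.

The primary comparison will include only cultures buffered with 100 mM MOPS alone. MES would hold the lower values somewhat better, but at 100 mM it can cost most of the mycosubtilin yield, which would be misread as a pH effect. Blends are excluded because they might suppress all cultures.

Since little is known about how this varies among strains, separate MES and unbuffered flasks will start at pH 6.5. Any titer difference between MES and MOPS will prompt pH-controlled runs with and without MES.

We will record pH, biomass and both titers every 12 hours to 96 hours, extending if either titer is rising. Full curves are necessary because surfactin may accumulate mainly after 48 hours, when mycosubtilin may already be falling.

For each interval, specific productivity will be the change in titer divided by mean dry biomass concentration and elapsed hours. We will rank combinations of starting pH and harvest time by mycosubtilin titer, then consider productivity and product ratio. We will inspect the measured pH curves before crediting any difference to starting pH.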